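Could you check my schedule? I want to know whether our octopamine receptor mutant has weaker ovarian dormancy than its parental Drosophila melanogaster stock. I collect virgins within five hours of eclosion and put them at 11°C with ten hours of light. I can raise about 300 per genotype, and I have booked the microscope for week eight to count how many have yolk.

Spread those dissections over weeks 0, 1, 2, 3, 4, 6 and 9, because by week eight even controls may have left deep arrest. Expect yolk in roughly half at weeks 1–2, in fewest near week three, and in about half again by weeks 6–9, without any rewarming. At each date, score four vials of ten per genotype, counting females with any egg chamber at stage 8 or beyond. This timing rests on limited evidence, so locate each stock's own minimum, then compare mutant and parent there and during the rebound.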